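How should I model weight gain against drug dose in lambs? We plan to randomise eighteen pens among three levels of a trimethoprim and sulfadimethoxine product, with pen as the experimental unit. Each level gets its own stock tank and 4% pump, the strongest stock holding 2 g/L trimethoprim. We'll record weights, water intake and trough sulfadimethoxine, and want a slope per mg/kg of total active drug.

Pseudoreplication would be most people's objection, but you are already randomising and analysing by pen.

Your dose axis, though, uses one ingredient to vouch for another after both have passed through a concentrate. A poorly soluble component can drop out along the way, and stronger mixtures may lose a larger share, which distorts even the spacing between levels.

With stock like your strongest, trough trimethoprim can be around a twentieth of target while sulfadimethoxine looks right. Precipitation is the probable reason, though the fresh tank may look uniform. You would overstate total dose, and might attribute to the combination a slope produced by practically one drug.

The labelled ratio can't supply your missing values, and neither can a correction factor. Assay both drugs at several troughs per level, before each renewal and roughly 1, 4, 8 and 12 hours later. Sum concentration times intake per kg to get separate daily doses, and build the model on those. Check plasma before crediting trimethoprim with any gain, since little reaches the blood of weaned lambs by mouth.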